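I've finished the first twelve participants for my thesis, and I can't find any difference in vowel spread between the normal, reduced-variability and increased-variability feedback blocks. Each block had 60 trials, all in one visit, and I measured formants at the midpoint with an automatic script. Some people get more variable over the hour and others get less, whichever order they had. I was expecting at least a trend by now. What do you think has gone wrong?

Quite possibly nothing has gone wrong, and the effect is smaller than your design can yet see. An SD from 60 trials is uncertain by about 9%, and a difference between two blocks by about 13%, or more if the trials are split across vowels. Add ordinary drift, and twelve people can easily go in both directions.

After sampling noise, I'd consider these, in order.

- The blocks may be too short and close together. Changes in variability can take dozens of trials to develop and persist afterwards, contaminating the next block. Counterbalancing doesn't restore that lost contrast. Compare each block's halves, and look at first blocks alone, though only as a rough guide.

- Tracking errors may be swamping the effect, since a few bad values inflate spread enormously. Plot F1 against F2 for each person and check the extremes against spectrograms, blind to condition. Adjust tracker settings per speaker and use median distance from each vowel's own block median.

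- The midpoint may hide a change, because speakers partly correct their vowels as they go. Remeasure the first 50 ms and compare it with the middle.

- The manipulation may have been weak or off centre. The reduced block is most at risk, because the shifter's own errors can rival the small deviations it removes, though that wouldn't explain the increased block. Logs show only what was requested, so track the microphone and headphone audio offline. The centres should coincide, and the ratio of mean heard to mean produced distance from the baseline median should be near your scale factor, including 1 in the normal block. Also confirm that no unprocessed voice reaches the headphones.

Start with the scatterplots and audio check, which should take a day or so. Then plot each person's log spread ratio against normal feedback, with a group confidence interval. Keep the two manipulations separate, since they needn't have opposite effects.

If that interval includes the effect you expected, the result is inconclusive, and you can use your data to simulate the sample needed. If you can redesign, I'd treat these twelve as a pilot and run one manipulation against normal feedback on separate days, each with a baseline and a few hundred exposure trials. If the reduction was weak, pilot a scale factor of 0 and remeasure, since even that may leave around half the deviation. Agree the sample size and primary measure with your supervisor before resuming.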